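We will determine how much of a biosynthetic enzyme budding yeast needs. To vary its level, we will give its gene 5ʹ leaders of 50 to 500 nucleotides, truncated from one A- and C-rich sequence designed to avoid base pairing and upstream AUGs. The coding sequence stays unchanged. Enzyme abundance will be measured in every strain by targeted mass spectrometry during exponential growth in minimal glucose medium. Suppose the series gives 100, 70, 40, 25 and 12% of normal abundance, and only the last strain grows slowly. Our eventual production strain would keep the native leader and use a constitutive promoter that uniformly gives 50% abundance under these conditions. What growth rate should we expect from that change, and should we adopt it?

The proposed 50% level lies between strains at 70% and 40%, both of which grow normally, and even 25% is enough. The forecast is therefore an interpolation along a plateau, provided enzyme made under a different promoter is equivalent to enzyme made from an altered leader.

Long leaders could change transcript stability as well as translation, but protein is measured directly, so the route to each abundance matters little. The coding sequence is unchanged and upstream AUGs are excluded, giving little reason to expect a different product or different activity per molecule.

A long A- and C-rich RNA might impose its own burden, perhaps by tying up RNA-binding proteins. That could make me wrongly blame enzyme shortage for the slow strain at 12%. It would not plausibly make the 40% and 25% strains grow normally despite inadequate enzyme, and those are the strains on which this decision rests.

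Mass spectrometry averages over cells, and reducing transcription can produce more variation between cells than reducing translation. A promoter that left some cells nearly empty could slow the culture. Here, though, it is stated to give 50% uniformly, which is twice a level already sufficient. Losing native promoter feedback is also unpersuasive as an objection, because any compensating expression is already included in the measured abundances. Minimal glucose medium should require the pathway to operate, and the promoter's output is specified under those same conditions. A later process that drew much more flux through this enzyme would be a separate question.

I expect essentially the wild-type exponential growth rate in minimal glucose, and I would adopt the constitutive promoter with the native leader. My only check would be a routine growth comparison of the finished strain against its parent in that medium. This remains a prediction until the strain exists, but I am quite confident in it given the twofold margin.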